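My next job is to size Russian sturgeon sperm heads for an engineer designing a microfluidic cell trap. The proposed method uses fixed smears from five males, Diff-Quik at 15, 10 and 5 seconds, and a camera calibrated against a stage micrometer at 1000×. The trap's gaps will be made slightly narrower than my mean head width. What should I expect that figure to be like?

A wrong image scale is the obvious worry, but the micrometer calibration covers that.

More troubling is that I'll measure processed cells to make something that fits living ones. Processing can alter size, and an accurate ruler will faithfully record the alteration. Here I expect the width to be too large, by an unknown amount, so gaps based on it could let through the sperm they should hold.

Russian sturgeon heads swell on this Diff-Quik schedule even though they are fixed, and the mechanism isn't known. Five-second dips avoid it but barely show the tails I'd use to recognise whole cells. Plain eosin swells heads as well.

I'll switch to Spermac, which gives clear tails and heads close to electron microscopy size. That means fixing for 5 minutes, drying at 37 °C for 15, and staining for 1 minute each in A, B and C, washing after each. I'd then expect widths around 1.3 µm.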